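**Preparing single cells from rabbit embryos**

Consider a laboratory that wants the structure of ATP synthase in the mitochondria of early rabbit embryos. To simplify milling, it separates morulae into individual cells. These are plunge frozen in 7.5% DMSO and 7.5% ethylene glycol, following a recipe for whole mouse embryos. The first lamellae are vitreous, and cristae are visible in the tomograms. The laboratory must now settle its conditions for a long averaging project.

A vitreous lamella proves that there was enough cryoprotectant, but it cannot show whether there was too much. Any surplus diminishes the contrast of protein against solvent and makes subtomograms harder to align. Whenever a specimen is made smaller, its dose should therefore be reduced to the vitrification threshold.

The mouse provides a starting point. An intact embryo, about 80 µm across, is frozen in 7.5% of each agent. Its 35 µm blastomeres at the 6/8-cell stage need only 2.33% of each, although 1.75% is too little. Rabbit cells require their own titration, and larger ones may need more.

Measure the cells and prepare a series such as 1.75%, 2.33%, 3.5% and 5% of each agent. Raise the concentration in stages, spread the cells well apart and hold blotting constant. Examine lamellae from several grids at each level, then select the weakest solution that vitrifies dependably.

The size of the benefit is uncertain. Assess it by comparing contrast with the original preparation in lamellae of equal thickness, imaged at equal defocus.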